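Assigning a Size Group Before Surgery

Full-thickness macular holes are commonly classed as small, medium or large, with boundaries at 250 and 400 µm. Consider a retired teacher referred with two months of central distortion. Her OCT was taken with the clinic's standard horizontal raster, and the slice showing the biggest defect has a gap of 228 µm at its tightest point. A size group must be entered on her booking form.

Although 228 µm suggests a small hole, this one is more likely medium. The minimum linear diameter is the waist of the hole in its widest meridian. Many holes are oval, and in about three cases out of four that meridian is oblique or vertical. A standard raster consequently underestimates size by a little over a tenth.

The best course is to rescan. Place about 24 radial lines manually on the hole's center, rejecting decentered acquisitions. Using the 1:1 µm display, find the widest meridian and measure its narrowest gap parallel to the pigment epithelium, clear of any operculum. This value needs no adjustment.

When only the raster is available, add 45 to 50 µm to judge the probable group. Readings within about 40 µm below a boundary more likely belong above it. Here the form should say "228 µm, horizontal raster, probably medium."

The allowance rests on narrow evidence and is probably smaller for dense volumes, so clinics should verify it in eyes scanned both ways. Retain the raw figure when consulting trials based on horizontal measurements.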